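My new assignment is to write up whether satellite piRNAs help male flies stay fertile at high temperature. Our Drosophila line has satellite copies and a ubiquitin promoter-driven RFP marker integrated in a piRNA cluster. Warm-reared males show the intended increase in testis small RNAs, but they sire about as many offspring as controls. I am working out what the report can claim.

Ordinarily I'd accept overexpression plus unchanged fertility as a negative, but that assumes the sequenced RNAs work. RFP's strong promoter could compromise them, a possibility with slender evidence that I can test. Before writing, I'll delete RFP by Cre or editing, check by PCR that the satellite survives, and redo fertility and sequencing against matched parental and RFP-bearing males. My claim will rest on the deletion line. For independent support, I'll increase the native satellite's output, accepting Kipferl knockout only if replicate testis libraries from that genotype, reared warm, show the piRNAs rising.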